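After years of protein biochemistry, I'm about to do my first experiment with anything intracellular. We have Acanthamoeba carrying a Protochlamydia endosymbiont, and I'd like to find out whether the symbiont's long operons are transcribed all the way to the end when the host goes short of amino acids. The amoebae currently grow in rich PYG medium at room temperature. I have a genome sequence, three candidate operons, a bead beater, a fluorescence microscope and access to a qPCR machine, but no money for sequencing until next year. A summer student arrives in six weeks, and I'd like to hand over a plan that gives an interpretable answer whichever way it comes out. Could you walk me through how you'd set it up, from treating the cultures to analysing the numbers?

I'd use RT-qPCR to compare each operon's 3′ to 5′ transcript ratio in fed and starved cultures. Spend your six weeks validating primers and running a pilot. Design 80 to 150 bp amplicons at the start, middle and end, requiring 90 to 110% efficiency on DNA from infected cultures. Confirm cotranscription by RT-PCR across gene junctions.

Wash subconfluent amoebae twice, then give them fresh PYG, PYG without peptone and yeast extract, or that starvation medium plus all twenty amino acids. The add-back tests whether amino acids are responsible. Harvest at 0, 6 and 24 hours, using a few million amoebae per sample and four independent experiments. Check symbiont load with DAPI and cysts with calcofluor white, and shorten the treatment if encystment is substantial.

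In Chlamydia, tryptophan-free medium can halt growth without lowering a susceptible transcript's ratio, perhaps because host reserves keep some tRNA charged. So add a harsher arm, starvation medium plus indolmycin to block bacterial tryptophan tRNA charging, with matching DMSO in the others. This may not transfer to Protochlamydia, so pilot doses around 120 µM, seeking a tryptophan-rich operon whose ratio falls as your positive control.

Pour off the medium and add TRIzol immediately, since bacterial mRNA can turn over in minutes. Pellet any detached cells quickly and include them. Bead beat with 0.1 mm beads for two 30-second bursts, cooling between them. Extract, treat with DNase, and reverse transcribe 1 µg with random hexamers, as oligo(dT) is unsuitable for bacterial mRNA. Run triplicates with no-RT controls, water blanks and a genomic DNA standard curve, keeping each sample's amplicons on one plate. Include symbiont 16S and aim for target Cts below 30.

Convert Cts to quantities, calculate log2(3′/5′), and compare treatments within each experiment, reporting the mean difference and 95% confidence interval. No housekeeping gene is needed. Choose the main time point and a meaningful effect, say twofold, beforehand.

A drop that amino acids prevent supports incomplete transcription, although faster downstream decay could also explain it and would need a rifampicin chase. A stable ratio with a tight interval argues against a large effect in that medium only, even if growth stopped. A broader negative needs it to hold under indolmycin while the positive control falls. If both ends fall together, suspect reduced initiation or fewer symbionts, while a rising ratio suggests an internal promoter or loss of the 5′ end.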